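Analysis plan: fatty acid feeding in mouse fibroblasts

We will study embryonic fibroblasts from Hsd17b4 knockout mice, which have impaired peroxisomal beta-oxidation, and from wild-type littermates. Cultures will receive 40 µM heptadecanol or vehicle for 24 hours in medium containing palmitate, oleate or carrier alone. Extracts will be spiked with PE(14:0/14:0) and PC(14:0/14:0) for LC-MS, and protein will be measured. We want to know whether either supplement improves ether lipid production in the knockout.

Ether PE and ether PC will be analyzed separately throughout. In HeLa cells, palmitate depresses wild-type ether PC labeling and rescues only ether PE in beta-oxidation mutants. PC alone could therefore miss a benefit, while a total could dilute it and lower the reference. The evidence covers one cell line, dose and time, so we will examine both classes for each supplement.

The primary endpoint will be PE(O-39:7), with PC(O-37:4) secondary. A pilot will confirm that both are abundant and accumulate during labeling. Any replacement will come from the O-37:4, O-37:5, O-39:6 and O-39:7 products.

We will compute (marker area / class standard area) × standard amount / mg protein, then subtract the matching culture without heptadecanol. Results will be reported as net incorporation in arbitrary units.

Improvement will mean a rise in the knockout's PE marker over its own carrier control, supported by other labeled ether PE species. We will compare that level with both unsupplemented and supplemented wild type. Unchanged PC will not overturn a PE rescue.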